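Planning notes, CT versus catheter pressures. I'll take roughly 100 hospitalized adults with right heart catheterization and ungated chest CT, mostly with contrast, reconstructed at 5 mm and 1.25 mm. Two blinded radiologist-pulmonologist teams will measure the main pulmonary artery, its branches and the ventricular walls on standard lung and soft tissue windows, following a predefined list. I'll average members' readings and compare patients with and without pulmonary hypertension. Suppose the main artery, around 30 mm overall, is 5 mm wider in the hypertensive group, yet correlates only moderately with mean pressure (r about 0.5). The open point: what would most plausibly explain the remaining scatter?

A correlation of 0.5 leaves about 75% of diameter variance unexplained. With a rough between-patient standard deviation of 5 mm, that is about 4.3 mm of residual scatter.

Readers may choose different slices or boundaries. A constant offset leaves correlation unchanged, while averaging reduces independent errors, although not shared ones from cardiac motion or slice thickness. Even a combined error of roughly 1.5 mm contributes only about 2 of the 19 mm² of residual variance, and removing it would raise r to just 0.52. Measurement error would need to exceed about 3 mm to dominate, which is unlikely for this large vessel.

CT and catheterization also capture different moments, and diuresis or oxygen can shift pressure between them. This adds scatter that does not cancel, particularly over long intervals, but is probably secondary for reasonably close examinations.

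The likeliest explanation is real biological variation. Diameter reflects body size, sex, age, wall stiffness, flow, and the cause and duration of disease, as well as current pressure. Patients with identical pressures can therefore differ by several millimetres. A clear 5 mm group difference is fully consistent with r near 0.5, and more precise reading would improve it little.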